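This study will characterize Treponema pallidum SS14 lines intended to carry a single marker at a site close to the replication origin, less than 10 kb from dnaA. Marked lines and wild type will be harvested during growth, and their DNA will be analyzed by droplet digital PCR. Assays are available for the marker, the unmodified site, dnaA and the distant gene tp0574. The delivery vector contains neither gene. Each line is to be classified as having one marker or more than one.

The primary outcome will be marker copies per dnaA copy. Although tp0574 is also a single-copy gene, using it as the denominator makes one insert at this SS14 site read about one-third to two-thirds too high. A clean line would then resemble one with a duplication or leftover plasmid. Using the adjacent dnaA removes most of that excess.

Samples will be cut with a restriction enzyme that separates tandem copies and spares every amplicon. We will convert counts to mean copies per droplet, λ = −ln(negative droplets/total droplets), and report λ_marker/λ_dnaA at matched DNA input.

The acceptance range will come from the unmodified site measured against dnaA in replicate wild-type samples harvested the same way. This matters because a true single copy can still fall about a fifth either side of 1.

All lines will undergo a vector backbone test and whole-locus PCR or sequencing, regardless of ratio. Lines reproducibly above the range will be investigated for additional copies. Those within it, with no backbone and the correct structure, will be classified as single-copy.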